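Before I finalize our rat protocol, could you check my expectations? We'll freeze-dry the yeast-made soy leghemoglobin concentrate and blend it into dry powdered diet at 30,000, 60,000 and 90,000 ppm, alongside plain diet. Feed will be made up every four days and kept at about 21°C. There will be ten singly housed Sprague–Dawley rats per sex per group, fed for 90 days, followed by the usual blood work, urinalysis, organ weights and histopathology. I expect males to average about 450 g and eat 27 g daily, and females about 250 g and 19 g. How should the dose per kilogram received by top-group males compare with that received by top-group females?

Let's put the units up first: 90,000 ppm is 90 mg of dried concentrate per gram of diet. Our males eat 27 g, giving 2,430 mg a day, which we divide by 0.45 kg. Our females eat 19 g, giving 1,710 mg, which we divide by 0.25 kg. Females take in less overall, but they eat 76 g of feed per kilogram against the males' 60.

Now suppose we finish with healthy controls and tidy records, yet our dose comparison is wrong. Working backwards, we reach the feeder weights, which count spilled powder as eaten. To erase the difference, females would have to scatter about 4 g of their recorded 19 g every day while males scattered none. That much would be obvious in individual cages, and spill-resistant jars make it unlikely.

One step earlier, we have the feed sitting for four days at 21°C, where the plain diet tells us nothing about loss or separation of the test material. A freeze-dried protein in dry feed has little water available for degradation or microbial growth, so a large loss is unlikely. Both sexes also eat the same blend, so any loss would lower both doses and leave the ratio intact. Routine homogeneity and day-four stability assays will confirm the absolute figures.

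So we expect about 5,400 mg/kg/day in top-group males and 6,840 mg/kg/day in top-group females. Males receive about 21% less, or equivalently females receive about 27% more, which is normal with a fixed dietary concentration. Those figures refer to dried concentrate, so we multiply by its assayed leghemoglobin fraction to get the dose of the protein itself. We should report achieved doses separately by sex from weekly intakes and weights, expecting them to fall as the rats grow.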